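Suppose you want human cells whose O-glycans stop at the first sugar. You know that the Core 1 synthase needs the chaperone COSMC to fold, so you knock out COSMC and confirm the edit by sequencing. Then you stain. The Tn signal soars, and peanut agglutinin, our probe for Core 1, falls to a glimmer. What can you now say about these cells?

You can say that Core 1 is greatly diminished. To say it is gone, you would have to assume that nothing else can help fold the synthase, C1GALT1. Yet COSMC has a close relative, COSMC2, which was written off as a pseudogene and now appears to do the same job badly. Your editing can be flawless and that glimmer can still be Core 1.

How do you find out? Above all, remove the enzyme itself from the same parental line. Those cells give you your floor. Treat all your samples with neuraminidase, because sialic acid hides Core 1 from the lectin, and compare them by flow cytometry at identical settings. If the whole COSMC knockout population sits above the floor, it is probably still making some. Then delete COSMC2 too. If the signal sinks to the floor, you have implicated the backup.

We know about this only through lectin staining, and it need not happen in every cell type. So when your experiment depends on having no Core 1, target C1GALT1 or both chaperones, and stain again.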